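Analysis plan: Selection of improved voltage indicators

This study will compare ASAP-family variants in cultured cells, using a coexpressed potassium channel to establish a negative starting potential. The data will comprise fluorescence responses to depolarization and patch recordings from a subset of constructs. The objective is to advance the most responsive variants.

Channel qualification will precede ranking. We will avoid Kir2.1, which shifts midpoints positive and suppresses responses independently of conduction. Its effect varies with expression and sensor mutation, so parent normalization cannot correct it.

Kir2.2, titrated against resting potential, will be evaluated first. The parent and several variants will be clamped from −120 to +80 mV with and without it. Fluorescence will be normalized at −120 mV, and loss defined as 1 − ΔF(with channel)/ΔF(alone) across that range. Acceptance will require small losses, small midpoint shifts and stable rankings.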